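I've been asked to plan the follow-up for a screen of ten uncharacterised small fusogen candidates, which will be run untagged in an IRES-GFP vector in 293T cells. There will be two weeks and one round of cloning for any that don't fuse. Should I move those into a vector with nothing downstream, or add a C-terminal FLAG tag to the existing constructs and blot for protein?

Either way, I'd be following up blanks obtained with extra machinery attached to the gene. Such machinery can mask a slight activity, and piling on another modification makes the failure harder to interpret.

My blanks could include working but weak fusogens. A tag might leave those undetectable or misplaced, so an empty blot would persuade me to discard them as unexpressed.

I'll move them. The IRES-GFP cassette alone can hide weak fusion, green cells and native sequence notwithstanding, and the cause is unknown. Each negative goes untagged into the same backbone, alone on its transcript. I'll compare old and new plasmids at 18 and 48 hours, with empty vector and a known fusogen, staining nuclei and F-actin. The plain version decides the call, and tags can wait until it has been tested.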